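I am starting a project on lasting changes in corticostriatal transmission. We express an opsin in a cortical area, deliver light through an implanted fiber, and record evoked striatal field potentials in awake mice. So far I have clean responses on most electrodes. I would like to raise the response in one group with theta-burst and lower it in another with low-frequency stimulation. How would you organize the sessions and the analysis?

The usual approach is to assume that those patterns will act as they do in slices, but in awake animals they succeed in some preparations and accomplish almost nothing in others. For mouse orbitofrontal input to dorsomedial striatum, expect little from theta-burst or 5 Hz, and marked depression from five minutes at 60 Hz. That guidance rests on limited evidence, and labs disagree for unknown reasons, so begin with a screen of your own.

1. Assign mice to several protocols that your opsin can follow. Include a time-matched group given only test pulses, since responses drift.
2. Deliver 15 ms test pulses at 0.2 Hz for 30 minutes on each side of induction.
3. Keep electrodes whose baseline peak-to-peak amplitude is significantly larger in the 100 ms after a pulse than in the 100 ms before it.
4. Convert one-minute bins to percent of baseline, and average within each animal.
5. Report the stimulated change minus the control change, with a confidence interval.

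Adopt only protocols that clearly separate from controls. If one does nothing, confirm that the light evokes spikes and that a positive control can shift the response.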